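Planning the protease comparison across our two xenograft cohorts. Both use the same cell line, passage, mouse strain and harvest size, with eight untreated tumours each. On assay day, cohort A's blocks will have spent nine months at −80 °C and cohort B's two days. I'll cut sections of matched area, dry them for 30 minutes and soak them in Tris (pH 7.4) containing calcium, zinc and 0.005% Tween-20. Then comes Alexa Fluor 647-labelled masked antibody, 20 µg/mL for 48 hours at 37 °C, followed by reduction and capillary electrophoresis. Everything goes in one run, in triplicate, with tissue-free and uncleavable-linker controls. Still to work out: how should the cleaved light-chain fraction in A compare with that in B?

My first question is whether nine months of storage could cost cohort A much activity. Both cohorts are frozen, sectioned, dried and rehydrated, so they share the damage from ice formation and thawing. Only the time at −80 °C differs, and at that temperature autolysis and diffusion are nearly arrested. Even if degradation merely halved with every 10 °C drop, it would run roughly 3,000 times slower than at 37 °C. Nine months would then equal about two hours of incubation, against the 48 hours both cohorts receive. That is a crude estimate, but I would need something like an accidental thaw or badly desiccated blocks to expect a substantial loss.

Next I wonder whether the assay could flatten a real difference. The antibody is at roughly 130 nM, or 270 nM in light-chain linkers, well below the micromolar or higher Michaelis constants typical of these proteases. The enzymes should not saturate, so cleavage should be roughly first order in substrate. Intact substrate could run low, though. If B reached 30% cleavage, a 20% activity loss would put A near 25%, whereas if B reached 99%, A would still read about 97%. That only matters near completion, which I would see directly in the electropherograms. The proteases may also fade over two warm days, but they should fade alike in both cohorts, and the tissue-free control covers spontaneous antibody breakdown.

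I therefore expect the cleaved light-chain fraction in A to be about the same as in B, with a ratio near one and any storage effect smaller than the ordinary variation between tumours. Provided this model cleaves the linker, both should sit above the tissue-free and uncleavable controls. I would run the comparison as planned, without a correction for storage time.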